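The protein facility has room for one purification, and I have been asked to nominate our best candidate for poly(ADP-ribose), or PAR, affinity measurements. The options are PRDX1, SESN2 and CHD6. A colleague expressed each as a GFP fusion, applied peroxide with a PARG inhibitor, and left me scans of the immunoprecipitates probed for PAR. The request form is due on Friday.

First I must blot whole lysates for PAR, comparing each fusion with GFP alone, before and after peroxide, under PARG inhibition. Too much CHD6 largely prevents the polymer from forming, which the inhibitor cannot remedy. The other two need testing. Trusting those scans could make me discard our best candidate.

Should induction fail, I'll incubate all three extracts with biotin-PAR on streptavidin beads and detect retained protein through GFP. Biotin beads and GFP alone will define background, and GFP-CHD4 will verify capture. I'll nominate a specifically retained protein, leaving purification to settle direct binding.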